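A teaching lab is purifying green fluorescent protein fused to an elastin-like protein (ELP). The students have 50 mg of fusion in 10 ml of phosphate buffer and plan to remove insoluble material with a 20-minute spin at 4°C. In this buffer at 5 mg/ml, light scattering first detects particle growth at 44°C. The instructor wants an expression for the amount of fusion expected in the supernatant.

Protein reaches a pellet when its particles travel far enough during the run. Let M be the input mass, a the aggregated fraction, and s(t) the share of those aggregates sedimented by time t. Dissolved molecules hardly sediment, so, neglecting trapped liquid:

Pellet mass = M × a × s(t).

Supernatant mass = M × [1 − a × s(t)].

Time therefore matters only if a is appreciable. For a hydrophobic ELP just entering its transition in the cold, most protein can remain recoverable, while losses rise from roughly a fifth toward a third over half an hour. The first remedy then is to reduce t to about 2 minutes. Adding 4 M urea would reduce a, but could also prevent precipitation on warming.

This fusion starts aggregating 40°C above the spin temperature. Thus a is effectively zero, the time term vanishes, and supernatant mass is approximately M. The students should spin for the planned 20 minutes and expect close to 50 mg, less ordinary handling losses.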